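Anyone extracting plants with supercritical carbon dioxide might assume that a weaker solvent just takes longer. Yet the final yield can fall too, possibly because the tissue retains some product. A model with one shared ceiling blames the shortfall on speed.

In muscle MRI, analysts often set water's free diffusivity to its value along the fibres, which is probably too high. The fit responds with thinner fibres. In both cases, a wrong constant distorts whatever remains adjustable.

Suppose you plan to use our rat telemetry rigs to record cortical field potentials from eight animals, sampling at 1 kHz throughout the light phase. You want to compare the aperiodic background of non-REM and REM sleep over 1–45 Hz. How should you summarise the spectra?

Any summary that holds part of the shape constant risks passing its changes to another parameter. A log-log line fixes the knee, where the spectrum bends, at zero. That is your shared ceiling or preset diffusivity, and slope takes the error as speed and diameter did. A falling knee would look like a rising exponent.

In human intracranial recordings, the exponent fitted with a knee is nearly equal in N2, N3 and REM, while knee frequency carries the stage effect. For rats this is only a suspicion. Fit both models in each state, compare their Bayesian information criteria, and flag knees outside 1–45 Hz. If the bend is supported, make knee frequency your primary outcome and report both exponents beside it.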